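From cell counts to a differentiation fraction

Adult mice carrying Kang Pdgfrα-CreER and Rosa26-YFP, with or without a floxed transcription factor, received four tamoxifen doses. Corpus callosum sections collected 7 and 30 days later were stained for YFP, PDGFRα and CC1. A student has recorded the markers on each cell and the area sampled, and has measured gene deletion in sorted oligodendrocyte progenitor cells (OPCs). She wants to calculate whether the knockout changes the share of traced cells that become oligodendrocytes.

A fate fraction is meaningful when labeling starts in OPCs and each labeled cell can be identified. Those conditions can fail when the Kang driver is paired with Tau-mGFP, where limited evidence points to widespread labeling even at low tamoxifen doses. These mice carry Rosa26-YFP, with which Kang is specific, so the ordinary calculation applies and the driver can stay.

1. Begin with induction. Tamoxifen allows Cre to remove the reporter's stop cassette in some fraction of OPCs. Estimate that fraction at day 7 as e = YFP-positive, PDGFRα-positive cells ÷ all PDGFRα-positive cells. Expect about 0.9, and check that the genotypes agree.

2. Follow the label forward. Recombination is permanent and inherited, so daughters remain YFP-positive whether they stay progenitors or differentiate. The number of YFP-positive cells, N, therefore samples the surviving lineage.

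3. Divide that lineage by fate. Differentiating cells lose PDGFRα and become CC1-positive. If M cells are YFP-positive, CC1-positive and PDGFRα-negative, the differentiated fraction is F = M ÷ N. The rise in mean F between days 7 and 30 describes the net shift toward oligodendrocytes.

4. Account for the denominator. F can also rise because progenitors are lost, so calculate the density of labeled new oligodendrocytes, D = M ÷ sampled area, and report OPC density beside it. Keep section thickness and anatomical level consistent.

5. Consult the deletion measurement. The reporter and the floxed gene recombine separately, so the sorted-cell result shows how completely the population represents a knockout.

6. Calculate F and D for each mouse, then compare genotypes at each time point with animals as the replicates.

With matched labeling and efficient deletion, lower F and D in knockouts at day 30 indicate that fewer new oligodendrocytes were produced or survived. The student can make that comparison from the counts she already has.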